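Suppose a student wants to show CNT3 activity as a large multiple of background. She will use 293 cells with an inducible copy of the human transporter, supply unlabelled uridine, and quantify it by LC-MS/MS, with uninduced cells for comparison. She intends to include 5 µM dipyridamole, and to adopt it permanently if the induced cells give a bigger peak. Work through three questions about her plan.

The peaks represent all the uridine extracted from the cells, whether added or their own. Dividing the induced signal by the uninduced signal gives the multiple she wants.

**1. Will dipyridamole pass her test?**

Yes, it will roughly double the induced peak. Her test is misleading, however, because it ignores the control cells, whose signal determines the background.

**2. What will happen to her multiple of background?**

It will fall by about half. Dipyridamole inhibits the endogenous transporters ENT1 and ENT2, but in this system it makes the uninduced signal nearly four times larger. Doubling the numerator while quadrupling the denominator halves a ratio, even though the absolute gap between the cultures grows.

**3. What should she do instead?**

She should give both cultures 50 nM nitrobenzylthioinosine (NBMPR), which selectively blocks ENT1, at the same moment as 10 µM uridine, and incubate for 10 minutes at 37 °C. The induced signal rises and the control stays about where it was, giving just over twentyfold. Using no inhibitor comes close, so she should choose NBMPR if it is available and plain uridine buffer otherwise.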